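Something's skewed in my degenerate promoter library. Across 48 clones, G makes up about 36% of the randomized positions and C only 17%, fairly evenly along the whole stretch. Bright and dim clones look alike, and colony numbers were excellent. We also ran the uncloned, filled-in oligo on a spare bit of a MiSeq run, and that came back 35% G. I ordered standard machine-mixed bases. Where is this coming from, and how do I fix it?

The skew comes from oligo synthesis. Your uncloned material already has the same G excess, which rules out cloning and selection as the main source. With machine mixing, the synthesizer delivers the four bases in nominally equal amounts, but differences in delivery and coupling efficiency commonly favor G throughout the stretch.

Reorder with hand-mixed bases, and ask for a mix adjusted to give 25% of each in the finished oligo, since an equimolar mix can still couple unevenly. Send the supplier your MiSeq base frequencies, then check the new oligo the same way before cloning. Expect a few percentage points of residual bias. If you need exact composition or particular variants, order a defined oligo pool, which costs more and contains fewer distinct sequences.

You may not need to replace it, though. If you just want a range of promoter strengths and already have bright and dim clones, carry on screening. For modeling sequence against activity, use your measured input frequencies as the background.

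Reordering is most worthwhile if you need near-complete coverage or C-rich variants, because the bias compounds. At your frequencies, a variant with G at five given positions is about forty times as common as its counterpart with C at all five.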